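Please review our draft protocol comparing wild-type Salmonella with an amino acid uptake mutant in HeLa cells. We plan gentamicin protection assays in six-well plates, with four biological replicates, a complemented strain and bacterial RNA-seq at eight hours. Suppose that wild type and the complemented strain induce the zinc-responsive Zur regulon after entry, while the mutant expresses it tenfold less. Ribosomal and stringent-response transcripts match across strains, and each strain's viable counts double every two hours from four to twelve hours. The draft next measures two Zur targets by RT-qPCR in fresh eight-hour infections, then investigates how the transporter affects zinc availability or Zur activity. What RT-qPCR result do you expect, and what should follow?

We start with what the signal means. Zinc-bound Zur represses its targets, so tenfold lower expression suggests that the mutant has more available zinc or keeps Zur active for another reason. Before pursuing that, we should ask whether an indirect difference could produce the same pattern, since RT-qPCR would faithfully reproduce that too.

The obvious candidate is growth. An uptake mutant starved of its amino acid might stop dividing, never dilute its zinc stores and so never induce the regulon. But all three strains double every two hours across the sampling time, and their ribosomal and stringent-response transcripts match. That disposes of starvation or arrest as the explanation.

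Next we consider location, because Salmonella in HeLa cells occupies both vacuoles and cytosol, which differ in metal supply. Cytosolic bacteria multiply much faster, however, so a redistribution large enough to shift expression tenfold should also disturb the growth curves. Matching kinetics from four to twelve hours make this unlikely. A secondary mutation or polar effect is answered by complementation, and a normalisation error would hardly move one coherent regulon while leaving those other transcripts unchanged across four replicates.

We are left with a specific link between the transporter and zinc sensing. That is chemically reasonable, since amino acids such as histidine and cysteine bind zinc, although these data do not tell us whether uptake, buffering or Zur itself is affected.

We therefore expect both targets to be roughly tenfold lower in the mutant, about 3.3 cycles later after normalisation, with wild-type levels restored by complementation. There is little risk that we are chasing a growth artefact, so we should run the RT-qPCR and proceed to the work on zinc availability and Zur activity as drafted.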